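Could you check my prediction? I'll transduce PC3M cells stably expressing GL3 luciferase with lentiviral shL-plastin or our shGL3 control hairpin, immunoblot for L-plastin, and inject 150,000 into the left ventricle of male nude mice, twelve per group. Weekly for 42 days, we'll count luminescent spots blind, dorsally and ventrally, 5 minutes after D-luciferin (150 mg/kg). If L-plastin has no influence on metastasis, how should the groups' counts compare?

A metastasis is counted only when its luciferase produces enough light to cross the detection threshold. An shGL3 hairpin targets GL3 firefly luciferase mRNA, which makes it a harmless control in cells lacking that gene. In your cells, it will silence the reporter itself. The controls will probably be several times dimmer, while the shL-plastin cells stay bright. If knockdown were 80%, for example, a control deposit would need roughly five times as many cells to be seen, so small or deep lesions would appear late or be missed. Neither blinding nor the L-plastin immunoblot would reveal this.

Even if L-plastin has no influence, you should therefore expect fewer and later spots in the shGL3 group, making L-plastin knockdown appear to promote metastasis. Before injecting, replace shGL3 with a non-targeting hairpin that matches neither the reporter nor human transcripts, and confirm equal light output per cell. With that change, the counts should be similar if L-plastin has no effect.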